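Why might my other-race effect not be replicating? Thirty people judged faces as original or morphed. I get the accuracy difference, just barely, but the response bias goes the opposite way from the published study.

You may well have replicated the main result. The other-race effect is chiefly about sensitivity, and a marginal difference is unsurprising with 30 people, which gives about 56% power for a within-subject effect of 0.4. Bias depends much more on the stimuli and procedure.

First see whether the confidence interval on the criterion difference excludes zero. If it doesn't, you may have no reversal to explain. If it does, I'd check these in order:

- The scoring conventions may differ. Treating "original" rather than "morphed" as the signal flips the criterion's sign but leaves d′ unchanged. Compare raw proportions of "morphed" responses with the published ones, and recode if necessary.
- One face set may look more artificial. Smoother skin or blending artefacts invite "morphed" responses, so inspect responses by item, including originals, and match image quality.
- Your instructions, morph proportions or blocking may differ, so match the published design. Blocking lets people adopt two decision rules, but mixing races might also create a bias difference if people partly treat "less familiar" as "morphed". That's untested for race, so check by randomly assigning people to mixed or blocked trials, counterbalancing block order, and comparing the criterion differences.

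For another run, ask the authors for their stimuli and test about 50 people per group for roughly 80% power at that effect size. Recruit from both racial groups and record their contact with each. A true other-race effect should follow the observer's group, while a stimulus artefact stays with the same faces.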